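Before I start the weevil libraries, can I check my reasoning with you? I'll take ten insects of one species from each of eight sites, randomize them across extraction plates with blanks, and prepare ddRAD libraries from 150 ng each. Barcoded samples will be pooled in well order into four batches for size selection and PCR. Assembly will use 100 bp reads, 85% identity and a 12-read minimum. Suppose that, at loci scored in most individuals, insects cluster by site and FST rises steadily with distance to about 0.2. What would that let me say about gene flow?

Let me think about what else could make insects cluster. In ddRAD, slightly different size windows can recover different loci in each batch, and that can look like deep divergence. But to produce your pattern, batch would have to track site. You're randomizing insects across plates and pooling in well order, so each site should be scattered among the batches. You're also using loci scored in most individuals, which excludes those recovered in only one batch. And I can't see how four mixed pools would generate differentiation that climbs steadily with geographic distance. So I'd read the structure as biological.

A steady rise is what you expect when insects mostly breed near where they hatched and genes move between neighbouring sites in steps, with drift pulling distant sites apart. An FST of about 0.2 is substantial differentiation, and quite ordinary within a poorly dispersing insect species.

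You could say that these weevils show isolation by distance: averaged over many generations, gene flow is spatially restricted, greatest between nearby sites and too weak to homogenize populations across your sampled range.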